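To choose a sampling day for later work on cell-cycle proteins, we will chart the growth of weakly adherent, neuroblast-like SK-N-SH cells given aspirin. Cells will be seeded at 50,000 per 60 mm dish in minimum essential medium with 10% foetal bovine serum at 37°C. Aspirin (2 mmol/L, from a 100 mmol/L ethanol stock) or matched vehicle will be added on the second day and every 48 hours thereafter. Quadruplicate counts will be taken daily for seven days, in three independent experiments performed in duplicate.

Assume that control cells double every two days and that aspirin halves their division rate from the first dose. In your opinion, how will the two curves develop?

The curves should coincide until the first dose and then separate steadily, with both continuing to rise. Controls will double every two days and aspirin-treated cells every four, giving two straight lines on a logarithmic plot, the treated one with half the slope.

Taking seeding as day 0 and ignoring any attachment lag, both groups will have roughly 100,000 cells per dish at dosing on day 2. Control and treated counts will then be about 200,000 and 140,000 on day 4, 400,000 and 200,000 on day 6, and 570,000 and 240,000 on day 7. A 60 mm dish offers about 21 cm², so crowding should not flatten the control curve.

Cell death could also lower counts, but to change this picture it would have to remove cells at a rate comparable to their division. Aspirin at 2 mmol/L hydrolyses to salicylate at around the upper anti-inflammatory plasma range, where slowed growth is more plausible than extensive killing, and the stated halving of division already accounts for the gap. The 2% ethanol is high, but both groups receive it and the assumed control growth includes its effect.

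The difference will be only about 16% one day after dosing, but should be clear by days 5 to 6. Day 6 is a sensible sampling choice, since it gives a twofold difference while both cultures are still growing.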